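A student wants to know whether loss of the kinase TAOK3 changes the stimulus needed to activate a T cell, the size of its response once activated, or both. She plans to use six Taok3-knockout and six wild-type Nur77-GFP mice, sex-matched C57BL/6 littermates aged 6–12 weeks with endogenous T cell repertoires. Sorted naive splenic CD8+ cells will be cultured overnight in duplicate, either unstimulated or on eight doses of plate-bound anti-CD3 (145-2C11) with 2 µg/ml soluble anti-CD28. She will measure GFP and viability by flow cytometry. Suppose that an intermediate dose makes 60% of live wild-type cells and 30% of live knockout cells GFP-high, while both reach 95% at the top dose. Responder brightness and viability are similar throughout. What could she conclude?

Sensitivity comparisons with peptide antigen rely on cells sharing one receptor, so it is fair to wonder whether different repertoires in these polyclonal mice could mimic a signalling defect. However, 145-2C11 binds invariant CD3ε, bypassing antigen specificity. Repertoire differences would have to act indirectly, through altered thymic tuning, and receptor mixture alone is unlikely to halve responses among sorted naive cells from littermates. A germline knockout does leave open whether TAOK3 acts during development or during stimulation.

The assay also relies on GFP being able to reveal differences in response size. A reporter ceiling could hide these at the top dose, but responders are equally bright at submaximal doses too. Comparable viability and the shared 95% plateau also argue against selective death or a subset incapable of responding.

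She could conclude that TAOK3 loss raises the anti-CD3 stimulus needed to activate naive CD8+ cells, without detectably changing the size of their overnight Nur77 response once activated. She should fit each mouse's dose curve and report the shift in half-maximal dose alongside responder brightness. That conclusion concerns this reporter, since cytokine output and proliferation were not measured.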